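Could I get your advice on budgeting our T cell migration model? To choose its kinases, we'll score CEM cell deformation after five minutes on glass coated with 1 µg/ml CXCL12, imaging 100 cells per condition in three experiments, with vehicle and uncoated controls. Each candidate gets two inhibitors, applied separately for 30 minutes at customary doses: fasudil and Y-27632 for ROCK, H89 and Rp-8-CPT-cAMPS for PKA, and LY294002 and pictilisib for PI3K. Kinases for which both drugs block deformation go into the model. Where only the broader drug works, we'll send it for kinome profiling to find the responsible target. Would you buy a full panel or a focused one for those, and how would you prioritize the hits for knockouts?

Your profiling rule assumes that the two drugs in a pair differ only in selectivity, but they also differ in how well they reach and inhibit the intended kinase. That matters most for PKA. H89 enters cells readily and competes with ATP, whereas Rp-8-CPT-cAMPS enters less efficiently and must outcompete cAMP at the regulatory subunit. After 30 minutes it could leave considerable PKA activity, so you risk paying to find an unknown target when the answer was PKA.

There is an even likelier explanation for H89 working alone. At the customary 10 µM or so, it also inhibits ROCK, a very plausible driver of rapid deformation. If fasudil and Y-27632 both block the response, your own experiment will have supplied the leading suspect. A panel would probably return ROCK among numerous related kinases without telling you which one mattered in CEM cells.

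The other pairs worry me less. Fasudil and Y-27632 both act quickly and should usually agree. Pictilisib is potent and permeable, so an effect of LY294002 alone would suggest something outside class I PI3K, such as mTOR or CK2, although it could be a protein that no kinase panel contains. Solvent effects and deformation on bare glass are already covered by your controls.

I would buy neither panel yet. Run the screen, and for any discordant pair, blot lysates made under the same dosing and stimulation conditions. Use phospho-VASP Ser157 for PKA, with a forskolin challenge if the signal is weak, phospho-MYPT1 for ROCK, and phospho-AKT for PI3K. If the selective drug missed its target, that kinase remains unresolved and is your first knockout. If it worked, while H89 lowers phospho-MYPT1 and both ROCK drugs block deformation, prioritize ROCK1 and ROCK2. Only an effect still unexplained would justify a full panel, with hits ranked by potency and expression in CEM cells.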